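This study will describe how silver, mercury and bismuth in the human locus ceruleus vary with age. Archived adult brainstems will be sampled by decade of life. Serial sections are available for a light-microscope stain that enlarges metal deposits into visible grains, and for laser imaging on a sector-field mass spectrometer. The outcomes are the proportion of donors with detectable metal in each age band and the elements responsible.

Most investigators would begin with autometallography and reserve ablation for donors with grains. We will apply both to everyone, because the stain's sensitivity extends only to reactive inorganic metal. Ablation covers all forms but misses trace deposits, so neither result will determine eligibility for the other test.

Adjacent sections from the same side will be scored independently. The primary outcome will be positivity by either technique, with the four joint categories shown for each age band. An age trend in staining alone could reflect a change in chemical form.

Instrument time and figures will allow for metal, predominantly silver, in at least half of stain-negative donors. Support for this assumption is sparse and may not apply to our population. We will therefore report ablation-only donors as a proportion of all stain-negative donors, with an exact binomial interval.

For doubly positive donors, grain identity will remain provisional until another section has been stained after silver removal with potassium cyanide, under approved safety procedures. Abolished staining will support silver, and retained staining will suggest mercury or bismuth.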